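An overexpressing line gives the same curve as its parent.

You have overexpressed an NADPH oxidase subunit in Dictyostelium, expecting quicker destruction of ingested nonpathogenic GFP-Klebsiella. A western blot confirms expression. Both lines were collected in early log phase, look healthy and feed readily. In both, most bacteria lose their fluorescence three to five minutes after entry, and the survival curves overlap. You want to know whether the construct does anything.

The parent may be too fast for a gain to show, so these curves do not rule out an effect. Repeat the assay with denser cultures, which can take roughly three to six times as long while still ingesting well.

Begin with the parent only, harvested at 0.7, 2, 3.5 and 5 × 10⁶ cells/mL. Keep the first density in that series at which median fluorescence survival is 15–20 minutes and crawling and feeding look normal. Do not skip this calibration, since the slowing is an unexplained observation from one pairing of amoeba and bacterium.

Bring both lines to the chosen density together by seeding each at target / 2^(growth time / its doubling time). For example, reaching 3.5 × 10⁶/mL in 20 hours with a 10-hour doubling time requires 8.75 × 10⁵/mL. Count again at harvest, because an overgrown parent can create an apparent benefit.

Accept a difference if it recurs across independent experiments, the parent stays slow, uptake is comparable, and the gap is unrelated to harvest counts. It may not hold in early log cells.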